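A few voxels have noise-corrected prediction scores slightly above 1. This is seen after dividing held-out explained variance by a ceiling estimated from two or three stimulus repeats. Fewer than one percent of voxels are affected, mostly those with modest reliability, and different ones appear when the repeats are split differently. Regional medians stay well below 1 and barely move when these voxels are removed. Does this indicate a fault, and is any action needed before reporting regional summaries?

No, this is expected, and you can report the regional summaries as they are. Both the explained variance and the ceiling are estimates, and a ceiling from two or three repeats is quite noisy. When it comes out too low by chance, the ratio can exceed 1, especially where reliability is modest and the denominator is small. A handful of affected voxels that change with the split is just what sampling error produces.

Keep those voxels in at their calculated values. Clipping or removing them trims only the upward errors, which biases means downwards, and you have already shown that the medians barely depend on them. If you use a reliability threshold, apply it regardless of the corrected score, ideally using independent data. For maps, it is fine to saturate the colour scale at 1 and say so in the legend.

In the methods, give the ceiling formula and number of repeats, and add something like: "Fewer than 1% of voxels had corrected scores above 1, consistent with sampling error in the estimates. These were retained, and excluding them had a negligible effect on regional medians." Reporting the uncorrected scores and ceilings alongside will let readers see how large the correction was.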